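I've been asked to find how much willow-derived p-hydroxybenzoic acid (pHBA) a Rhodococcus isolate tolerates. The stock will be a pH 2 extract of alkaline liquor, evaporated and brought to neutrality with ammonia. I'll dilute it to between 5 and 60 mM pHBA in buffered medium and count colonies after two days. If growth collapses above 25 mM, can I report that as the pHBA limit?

The extract's color would distort optical density, but I'm counting colonies.

However, a dilution series of a crude stock varies all its ingredients together. These include the counterions added to neutralize it, which track total acidity and may far outnumber the compound on the label.

Comparable poplar oil can take about four ammonium ions per pHBA, probably because of accompanying acids. If willow is similar, my 25 mM point would also be a 100 mM ammonium point, and I could set the pHBA limit too low. That remains a suspicion, since I know neither this liquor nor this isolate's salt tolerance.

I'll measure the stock's ammonium-to-pHBA ratio and test pure pHBA with and without matching ammonium. An earlier collapse with the added salt would implicate it, while failure only in extract would suggest other inhibitors. If the ratio is well above 1, I'll remake the stock by extracting into ethyl acetate near pH 5.5 and back-extracting into plain water, then check recovery and look for a ratio near 1 before repeating the series.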